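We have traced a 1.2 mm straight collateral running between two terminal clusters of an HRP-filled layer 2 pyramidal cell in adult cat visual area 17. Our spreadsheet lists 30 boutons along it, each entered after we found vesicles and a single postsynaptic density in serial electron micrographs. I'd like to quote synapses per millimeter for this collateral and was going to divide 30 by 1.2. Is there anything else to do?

Bouton lists usually begin as swellings seen by light microscopy, and on collaterals between clusters these are a mixture. About half are synaptic, while the others are mitochondrial bulges lacking vesicles. That is why an unverified count from such a collateral is normally multiplied by about 0.55.

Your entries, though, each required vesicles and a postsynaptic density. The nonsynaptic bulges never reached the spreadsheet, and scaling it down would remove synapses you have actually seen.

Go ahead with your division. Thirty boutons with one synapse apiece over 1.2 mm give 25 synapses per millimeter. Make sure the length is the three-dimensional path of the same stretch you examined, and say whether it was adjusted for tissue shrinkage. State your ultrastructural criteria so that nobody later discounts the figure as though it were a light-microscope count.

Report the value as describing this one collateral. To generalize, you would need to repeat the measurement on collaterals from several cells and show how much they vary.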